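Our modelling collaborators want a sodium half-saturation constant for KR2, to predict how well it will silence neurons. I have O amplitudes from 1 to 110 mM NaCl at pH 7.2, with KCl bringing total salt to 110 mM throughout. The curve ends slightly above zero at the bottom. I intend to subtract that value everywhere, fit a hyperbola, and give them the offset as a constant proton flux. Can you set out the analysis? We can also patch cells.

Repeat the series with N-methyl-D-glucamine (NMG) in place of potassium before fitting anything. NMG is not transported, but KR2 weakly pumps potassium. Your potassium rises as sodium falls, so its contribution is no constant offset. Subtracting it could distort the constant and give the model a proton flux that does not exist.

1. Anchor the series with three buffers of equal pH and ionic strength: 110 mM sodium, 1 mM sodium plus 109 mM NMG, and 1 mM sodium plus 109 mM potassium. Expect hardly any O in NMG. Count the surplus in the third buffer as potassium's, then titrate potassium with sodium held steady. Do this check yourself, since published results conflict and a nonspecific salt effect is possible.

2. Obtain the model's transport values from whole-cell voltage clamp, placing these cation mixtures inside the cell, where the pump loads. Attach trafficking signals to both ends of the protein if currents are hard to resolve.

3. Extract two exponentials from each light-off decay and compute τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂), where each A is an amplitude. Short of saturation, a substrate should give more stationary current and a smaller τ.

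4. Include a proton term only if low-sodium currents respond to internal pH between 6 and 9. Run a known proton pump to validate the test. KR2 normally shows no response, although very tight proton binding could escape detection. Current that falls in external acid without slowing may indicate inactivation.

5. Set flash-induced currents beside spectra taken at the same sodium and pH, weighting components by their charge, Aτ. O height can change independently of pumping, so it cannot be converted directly into any flux. Take care at alkaline pH, where trace sodium may count.

Then fit stationary current density from the NMG series to I = Imax[Na⁺]/(K + [Na⁺]). Send your collaborators K and, separately, the potassium response, since neuronal cytoplasm is rich in potassium.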